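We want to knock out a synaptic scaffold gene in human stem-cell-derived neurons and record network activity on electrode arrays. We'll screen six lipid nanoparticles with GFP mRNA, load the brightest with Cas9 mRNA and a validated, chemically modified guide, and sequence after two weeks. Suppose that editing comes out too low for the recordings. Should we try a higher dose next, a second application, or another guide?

All three options keep a particle that won its place by carrying something else. A carrier's performance belongs partly to its load, so a contest held with a substitute can eliminate the best carrier for the real job, and later tuning never brings it back.

Your screen rewards delivery of one short transcript. A knockout needs a much longer transcript and a small guide working in the same neuron. You could spend months on doses and guides, or decide that the gene is hard to edit, with a better particle sitting among the five rejects.

In human neurons, GFP can put formulations in the wrong order for editing, even when one is about four times brighter. Packaging, protection or release probably differs between cargoes, though neither the cause nor the frequency of reversal is established.

So go back to the dimmer candidates first. Load each one that delivered without obvious toxicity, along with your current choice, with Cas9 mRNA and your guide at 1:1 by mass. Give 125 ng total RNA per 20,000 cells in 100 µL, plus a lower dose, in at least three wells each. Compare indel fractions and viability at two weeks, and confirm the leader with fresh particles and a new differentiation before plating the arrays.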